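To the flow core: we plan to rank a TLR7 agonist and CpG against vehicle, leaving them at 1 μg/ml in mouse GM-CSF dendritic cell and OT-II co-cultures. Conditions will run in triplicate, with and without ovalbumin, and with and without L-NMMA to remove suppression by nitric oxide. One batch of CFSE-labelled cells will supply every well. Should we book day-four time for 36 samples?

Uneven labelling between groups is the usual concern, but your single batch takes care of that. What affects the booking is the assumption that closing one pathway removes an effect. If another pathway produces it too, the effect persists and the first seems not to matter. The adhesion protein vinculin, for instance, is held shut by two contacts, and weakening just one still gives no droplets with its partner talin.

Your agonists restrain T cells through prostaglandin E2 as well as nitric oxide. The L-NMMA wells would remain suppressed, and you would read that as poor stimulation.

Please book for 72 samples. Each condition needs four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin to block prostaglandin synthesis, and both. Divide each response by antigen alone in its own arm. Don't save time by dropping the solvent arm, because the rescued order can reverse in mice. For these two agonist types, less suppression and lower mediator output without inhibitors correlate with better expansion, so save those supernatants for nitrite and prostaglandin assays.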